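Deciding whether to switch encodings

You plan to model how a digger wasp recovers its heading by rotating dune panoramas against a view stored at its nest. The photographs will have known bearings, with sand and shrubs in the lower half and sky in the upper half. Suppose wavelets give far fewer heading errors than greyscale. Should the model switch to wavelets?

Half of each image is sky, so greyscale may be an unfairly weak rival. In level, unobstructed tussock simulations, zeroing the sky is enough to put pixels ahead of wavelets at 1°/px.

Mask the sky and check that pale sand isn't selected. On a few dozen views displaced enough to cause some failures, try raw pixels, zeroed sky and sky at mean terrain intensity, processing the nest view likewise. Report raw and adjusted results. If wavelets beat the version that fails least, at the same resolution and under the same conditions, switch. Otherwise, use that pixel version.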